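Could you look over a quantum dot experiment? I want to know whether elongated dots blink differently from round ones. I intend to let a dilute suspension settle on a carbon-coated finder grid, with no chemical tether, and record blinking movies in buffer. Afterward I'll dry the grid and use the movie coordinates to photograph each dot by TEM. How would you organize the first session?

Spend it establishing whether those coordinates lead back to the same dots. GFP-labeled bacterial cellulose nanocrystals laid down from water move and often cluster when the grid dries, and drying ahead of fluorescence imaging dims them badly. In 1% gelatin they clump less and can be located in both instruments. Your dots could move too, which would attach a blinking trace to the wrong shape, although what works for cellulose might not suit them.

1. Combine one portion of dots 1:1 by mass with 2% gelatin. Dilute another equally without gelatin, keeping the buffer the same.
2. Warm both to 45 °C for 15 minutes and return them to room temperature.
3. Apply 5 µL of each to matching finder grids and blot after 2 minutes.
4. Record roughly 20 emitters on each wet grid. Stay inside the openings to avoid background from the bars.
5. Dry the grids and count by TEM how many mapped dots remain isolated at their recorded positions.

If gelatin raises that count and you can still distinguish round outlines from elongated ones, collect your blinking movies in gelatin.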